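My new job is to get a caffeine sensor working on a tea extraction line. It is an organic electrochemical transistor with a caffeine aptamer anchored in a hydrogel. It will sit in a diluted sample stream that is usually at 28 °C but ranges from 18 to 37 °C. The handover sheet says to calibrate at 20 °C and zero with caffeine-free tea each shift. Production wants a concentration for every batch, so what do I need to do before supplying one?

I need to know whether a curve made at 20 °C means anything in a warmer stream. The transistor reports a change in the aptamer gel, and binding alone does not guarantee one. Cortisol aptamers in such gels, in buffer, can drive the output in opposite directions at different temperatures, or go silent while still binding in solution. Temperature may change the free aptamer's fold, or warming may add an opposing response from the gel or anchor.

Caffeine in tea is a different system, so I have a reason to test without assuming the same outcome. Zeroing each shift is no substitute, as it cannot restore a missing response or correct its direction.

First, I will prepare caffeine-free tea at the stream's dilution, leaving one portion blank and spiking two others to mid-range and near saturation. I need the middle level because affinity varies with temperature, and the top level could hide that.

Next, I will read all three in triplicate on a single device, equilibrated in turn at 18, 20, 28 and 37 °C. A nonbinding strand gets the same treatment. After subtracting the blanks, I will take away that strand's response to leave the part due to the aptamer.

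Then comes the comparison that decides things. If sign and size stay the same at both doses across all four temperatures, I can follow the handover sheet.

If either moves, I will fill in 21, 25, 30 and 35 °C, note each direction, and fit separate dose-response curves wherever there is a signal. Where there is none, I will check by titration calorimetry before blaming a failure to bind.

Temperature control seems more promising at that point than starting over with a new sequence, and a clear fall in output is as usable as a clear rise. So I will run the four-temperature check first, and if it fails, try a jacketed cell at a responsive temperature and calibrate in it.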